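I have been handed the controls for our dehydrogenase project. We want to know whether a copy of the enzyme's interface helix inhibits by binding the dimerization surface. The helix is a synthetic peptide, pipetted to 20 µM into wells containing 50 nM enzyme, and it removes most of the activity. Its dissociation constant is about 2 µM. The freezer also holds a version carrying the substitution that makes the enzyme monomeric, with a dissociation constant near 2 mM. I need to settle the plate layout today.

The usual control is the point mutant, and its weakness is that reduced binding can still be enough to inhibit. That matters when the motif is fused beside its own binding site. A linker can hold it at millimolar effective concentration against an intact surface, and a more strongly dimerizing enzyme may grip it harder still. For such a fusion I would want a scrambled tail.

Our helix is free in solution, though, so the enzyme sees only the concentration I pipette. With peptide in large excess, occupancy is roughly C/(C + K), where C is peptide concentration and K its dissociation constant. For the mutant, that gives 20/2,020, or about 1%. Competition from other subunits would only lower it. The mutant we already own will do.

I will plate vehicle, native peptide and mutant peptide in replicate, with both peptides at 20 µM and with enzyme, solvent and preincubation matched. If the mutant tracks vehicle while the native helix inhibits, I will report that inhibition depends on that interface contact.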